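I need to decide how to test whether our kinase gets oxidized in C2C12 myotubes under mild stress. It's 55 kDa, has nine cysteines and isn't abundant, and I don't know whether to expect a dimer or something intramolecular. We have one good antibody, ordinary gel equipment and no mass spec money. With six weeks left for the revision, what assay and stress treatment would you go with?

I'd use a PEG-maleimide shift assay on myotubes given a short hydrogen peroxide pulse, with a plain non-reducing blot alongside. Tagging reveals reversible oxidation whether it is intramolecular or intermolecular, while the plain blot identifies dimers. Label the oxidized cysteines, because tagging all the reduced ones could smear a scarce protein beyond detection.

- Treat day 5 myotubes with 0, 25, 100 and 250 µM fresh peroxide for 10 minutes in serum-free, pyruvate-free medium. Include 0.5 mM diamide as a positive control, and use 10 cm dishes.
- Stop with ice-cold 10% TCA, scrape, spin and wash with acetone. Dissolve in 2% SDS, 100 mM Tris pH 7, 1 mM EDTA and 50 mM NEM, and block for an hour at 37 °C. Save some for blots with and without DTT.
- Precipitate the rest to remove NEM, reduce with 20 mM DTT for 30 minutes, then precipitate and wash thoroughly, since leftover DTT consumes the tag.
- Label with 2 mM of 5 kDa PEG-maleimide in SDS buffer at pH 7 for an hour, quench with DTT and run 40 to 60 µg on an 8% gel with wet transfer.

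An intramolecular disulfide should add two tags, often shifting the band by more than their nominal mass, although glutathionylation also gives shifts. A high band on the plain blot that disappears with DTT indicates a disulfide-linked dimer or partner.

Spend week one on controls. Omitting reduction should abolish the shift, confirming complete blocking, and omitting NEM shows whether your antibody recognizes the tagged kinase. Use week two to choose the lowest effective dose, leaving time for three independent differentiations. A peroxiredoxin 2 dimer blot can confirm that the stress worked.

If diamide works but peroxide doesn't, try growing and treating the myotubes in low-glucose DMEM (1 g/L), since high glucose can hide some peroxide-induced disulfides, probably by supplying NADPH for their reduction. This may not apply to myotubes, so compare both media, each with an untreated control.

If PEG ruins detection, switch to biotin-maleimide, capture on streptavidin and blot for the kinase against input. This also concentrates a weak signal, so start there if your band is already faint.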